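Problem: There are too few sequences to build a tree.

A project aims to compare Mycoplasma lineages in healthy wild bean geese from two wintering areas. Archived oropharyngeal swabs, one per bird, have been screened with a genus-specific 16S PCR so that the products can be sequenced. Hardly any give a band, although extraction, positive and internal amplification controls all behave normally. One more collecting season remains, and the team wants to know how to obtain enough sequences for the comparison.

Likely cause: The swabs missed the main site of carriage. Goose mycoplasmas chiefly inhabit the cloaca and reproductive tract, including in healthy wild flocks. Throat samples can be nearly all negative even when most birds are carriers.

Remedy: Collect cloacal swabs next season, rotating each against the lining 1–2 cm inside the vent. Keep the same PCR and controls, and sequence the products. Extra cycles cannot recover uncollected DNA. Because supporting data are few, verify the gain by sampling both sites in the first birds, where allowed.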